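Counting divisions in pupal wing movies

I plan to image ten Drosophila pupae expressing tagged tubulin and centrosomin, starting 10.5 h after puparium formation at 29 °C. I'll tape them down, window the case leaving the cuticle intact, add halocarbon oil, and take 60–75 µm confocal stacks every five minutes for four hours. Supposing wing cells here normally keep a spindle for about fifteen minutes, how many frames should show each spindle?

Each spindle should appear in about three consecutive frames, since it lasts fifteen minutes and you sample every five.

For example, a spindle that forms at minute 2 and disappears at minute 17 is captured at minutes 5, 10 and 15. Because real durations vary a little around fifteen minutes, some will appear in two frames and others in four. Those already present when the movie starts, or still present when it ends, may show in fewer. The time taken to scan through a stack does not alter this, because each depth is still revisited every five minutes.

The count would change if the preparation or the laser stressed the cells enough to stall mitosis, but there is little reason to expect that here. Windowing removes only the outer case, leaving the animal enclosed in its intact cuticle, and halocarbon oil limits drying while letting oxygen through. One stack every five minutes for four hours is a modest exposure at ordinary live-imaging laser power. Mitosis would have to lengthen by about a third just to add one frame on average, so a slight disturbance would barely register.

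Your interval is therefore short enough to catch essentially every division within the imaged volume. Across the 49 or so time points per pupa, follow each spindle and its pair of centrosomes through its roughly three frames, and count that sequence as one division.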